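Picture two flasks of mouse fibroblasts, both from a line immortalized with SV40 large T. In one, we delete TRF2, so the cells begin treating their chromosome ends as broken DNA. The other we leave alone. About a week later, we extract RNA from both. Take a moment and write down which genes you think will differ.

If you crossed off the p53 targets, put them back. Large T is a brake on the p53 protein, and a brake that holds during ordinary growth may slip when many telomeres signal day after day. So ask whether the gene survives, then ask how strong and lasting the damage is. With an intact gene here, predict that Cdkn1a rises clearly, Mdm2 rises by a less certain amount, and growth stops.

Now check yourself. Confirm that TRF2 and RAP1 fell, look for escapers with a colony assay, and size the induction by qPCR. In replicated RNA-seq, test the ranked genes against Hallmark p53 and senescence sets. You want Mdm2 and Gdf15 agreeing with Cdkn1a, which can rise for other reasons. Do all that before you blame large T for any missing effect.

Bear in mind that the evidence is slim and does not prove p53 dependence. For milder damage, human cells or another oncoprotein, you must find out afresh.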